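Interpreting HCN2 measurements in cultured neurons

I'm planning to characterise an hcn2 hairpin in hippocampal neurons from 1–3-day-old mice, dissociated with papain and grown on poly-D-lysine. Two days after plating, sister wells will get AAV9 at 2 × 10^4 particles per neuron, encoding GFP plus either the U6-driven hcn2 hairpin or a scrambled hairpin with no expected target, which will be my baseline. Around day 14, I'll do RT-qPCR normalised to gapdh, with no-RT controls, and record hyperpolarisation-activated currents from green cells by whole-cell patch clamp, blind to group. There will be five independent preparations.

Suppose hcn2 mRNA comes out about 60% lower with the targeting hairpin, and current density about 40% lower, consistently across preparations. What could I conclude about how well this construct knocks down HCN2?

My baseline is itself transduced, so I should consider whether AAV, GFP or the scrambled hairpin shifts hcn2. Both groups receive the same capsid, dose and reporter, so shared effects largely cancel. To create a 60% difference from an inactive construct, the scrambled hairpin alone would have to raise hcn2 2.5-fold. Even a 20% rise would only move the true knock-down to 52%. A dose of 2 × 10^4 particles per neuron is ordinary, so I also doubt that severe saturation of the small-RNA machinery is distorting one group.

Is there enough time? Expression builds over roughly three to seven days, leaving five to nine of my twelve days for depletion. With mRNA turning over in hours to a day and channel protein probably in days, that should suffice, particularly as much of the channel is made while the neurons mature. Non-dividing neurons won't dilute the vector. Some older protein could remain, but that would make me underestimate the eventual effect.

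Then I need to reconcile 60% with 40%. The qPCR averages all cells, including untransduced neurons and glia. If green cells supply roughly 80% of the starting transcript, their knock-down is about 75%. The recordings sample only green cells, but include current through HCN1 and possibly HCN4. If HCN2 accounts for roughly half to two-thirds of the current, losing 60–75% of it predicts a 30–50% fall. Those shares are illustrative, and mixed channels make the sum approximate, but the two results fit comfortably.

I could conclude that the construct gives reproducible, substantial partial knock-down: about 60% less hcn2 mRNA across the culture and about 40% less hyperpolarisation-activated current density in transduced neurons, relative to scrambled controls. The mRNA loss per transduced cell is probably somewhat greater. I would need a protein measurement to put a percentage on HCN2 protein itself.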